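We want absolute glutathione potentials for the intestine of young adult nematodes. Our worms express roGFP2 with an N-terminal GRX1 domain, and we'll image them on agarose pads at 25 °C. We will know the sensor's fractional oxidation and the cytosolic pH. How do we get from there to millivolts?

You need a constant, and the handiest describes something slightly different from your sensor. Calibrations moved between classes preserve the original's behaviour. Allergen assays show this: recovery measured on heavily dosed biscuits can overstate recovery at trace levels, for reasons unknown, so contamination is underestimated.

Here the tempting reference is free roGFP2, whose customary −280 mV midpoint would make your worms about 10 mV too oxidizing.

Catalyst or not, attached glutaredoxin lowers the measured midpoint to about −290 mV. The evidence is thin and the mechanism unsettled, so ideally titrate your fusion beside free roGFP2 in DTT buffers at pH 7.0. Otherwise, with OxD as the oxidized fraction, calculate E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7), trusting it only between about 10% and 90% oxidation.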